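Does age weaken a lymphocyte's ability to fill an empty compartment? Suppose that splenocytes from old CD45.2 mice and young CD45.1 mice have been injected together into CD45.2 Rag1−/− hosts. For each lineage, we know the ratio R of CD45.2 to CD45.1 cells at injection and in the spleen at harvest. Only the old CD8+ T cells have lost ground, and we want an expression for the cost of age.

Most people would first compute L = log2(harvest R/input R) and call it the age effect. But strain also contributes: CD45.1 CD8+ cells can win two- to tenfold between ordinary wild-type donors, leaving CD4+ and B cells balanced.

If the contributions multiply, harvest R = input R × strain factor × age factor, so L = log2(strain factor) + log2(age factor).

Run a matched group with both donors young, making the age term zero. Then log2(age factor) = mean L(old) − mean L(young). Evidence for the strain factor is thin, so measure it in every experiment.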